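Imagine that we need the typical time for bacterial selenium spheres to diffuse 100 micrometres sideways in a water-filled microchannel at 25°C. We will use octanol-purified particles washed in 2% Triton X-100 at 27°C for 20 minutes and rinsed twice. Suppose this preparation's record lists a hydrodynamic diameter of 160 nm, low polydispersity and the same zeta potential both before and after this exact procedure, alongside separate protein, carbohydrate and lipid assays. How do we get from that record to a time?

Start with how the diameter arises. Brownian motion makes scattered light fluctuate, and the instrument converts the rate of fluctuation into a diffusion coefficient, then into the diameter of an equivalent sphere. Particles stuck together move as one larger, slower object. A cap assay instead reports attached material per milligram of particles. Neither measurement can therefore stand in for the other.

That distinction causes trouble when someone assumes a mild wash has preserved size. Triton removes less cap than boiling 10% SDS but can produce more aggregation. With SDS, findings vary among laboratories, from no clear size change to successive increases as cap is stripped. An untested wash thus needs both kinds of measurement.

This record already supplies both, for the same preparation and the same procedure. Diameter, polydispersity and zeta potential all hold, so the ordinary calculation applies directly.

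1. Write the drag coefficient for a sphere of hydrodynamic diameter d in a liquid of viscosity η as f = 3πηd.
2. Balance thermal motion against drag using D = kT/f, where k is Boltzmann's constant and T is absolute temperature. This gives D = kT/(3πηd).
3. Insert k = 1.38 × 10⁻²³ J/K, T = 298 K, η = 0.89 × 10⁻³ Pa·s and d = 1.6 × 10⁻⁷ m. Then D is about 3.1 × 10⁻¹² m²/s.
4. Independent random steps add in variance, so the mean squared displacement along one axis is 2Dt. The time for a root-mean-square displacement x is therefore t = x²/(2D).
5. Set x = 1.0 × 10⁻⁴ m, which gives about 1,600 seconds.

Wash the particles as planned, and design the channel around a typical diffusion time of about 27 minutes.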